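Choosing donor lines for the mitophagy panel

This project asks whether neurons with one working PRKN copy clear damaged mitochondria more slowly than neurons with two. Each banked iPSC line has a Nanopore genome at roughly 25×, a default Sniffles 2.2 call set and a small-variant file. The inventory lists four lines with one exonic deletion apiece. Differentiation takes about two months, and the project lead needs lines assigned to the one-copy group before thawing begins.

1. Mark all four genotypes as undetermined. Default calling can report one deletion yet filter out a larger one on the opposite allele when coverage is uneven. A line with no working copy could create a false carrier phenotype.
2. Graph binned depth through PRKN and several megabases around it, because uncalled events still alter coverage. Choose bins that keep normal regions quiet. Twice the local depth divided by the diploid baseline gives copy number.
3. Call again with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which loosens the depth filter on events over 50 kb. These settings are permissive and little tested, so verify additions against junction reads and depth edges, and include a known positive.
4. Judge large gains from depth or optical maps, since retuning and realignment may never recover them.
5. Phase any pair of variants, because only a pair in cis leaves an intact allele. If reads cannot link them, obtain optical maps above 100× with a molecule N50 over 230 kb.
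6. Thaw a line as a single-deletion carrier only when its other exons show normal dosage and neither relaxed nor small-variant calls reveal a credible second variant.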